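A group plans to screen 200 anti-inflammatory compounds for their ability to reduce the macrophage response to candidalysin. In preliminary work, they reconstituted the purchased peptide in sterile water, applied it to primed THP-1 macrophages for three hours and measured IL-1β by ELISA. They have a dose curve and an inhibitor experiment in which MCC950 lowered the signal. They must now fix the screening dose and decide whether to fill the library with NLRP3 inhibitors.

Most people would take the best dose from that curve and target NLRP3. However, candidalysin in water is largely a microparticle suspension. This understates potency, perhaps tenfold, and engulfed particles can themselves activate NLRP3, so the screen might select blockers of an artefact. First dissolve fresh powder in neat DMSO at 1 mM. Retitrate around 1 µM and below, with 1% DMSO in every well. Inspect working dilutions for particles at 200×, then repeat the MCC950 test before choosing compounds. Laboratories report mixed results, so compare both preparations in your screening cells.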